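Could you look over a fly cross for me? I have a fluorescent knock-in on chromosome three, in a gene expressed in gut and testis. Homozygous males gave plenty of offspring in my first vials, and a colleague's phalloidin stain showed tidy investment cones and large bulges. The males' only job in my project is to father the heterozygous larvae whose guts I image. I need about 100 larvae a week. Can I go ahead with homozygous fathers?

Yes, and an ordinary mating test will tell you how many to use.

Offspring and tidy cones become misleading when someone takes them as proof that spermatid individualization is normal. Good cysts can supply sperm while their neighbors fail, and cones can move without enclosing anything. That claim requires electron microscopy of mature cysts. Your males, however, only have to father larvae for gut imaging. Counting offspring measures exactly what you need, whatever fraction of cysts produced the sperm.

Here is how I would proceed.

1. Collect young homozygous males, confirming that they lack the balancer marker, and virgin females from the stock you will use in the real experiment.
2. Set up several replicate vials with the same number of parents in each. Use your usual food and temperature.
3. Set up parallel vials with males from the background strain. If both sets yield poorly, look at the females or the food first.
4. Allow a couple of days for mating, then transfer the parents to fresh vials daily so that the larvae are of similar age.
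5. Count the larvae that reach the stage you dissect, and confirm that their guts show the fluorescent signal.
6. Divide 100 by the average weekly yield of usable larvae per cross and round up. Add a spare cross or two to cover poor vials.
7. Replace the parents as yields decline, and keep a balanced stock as a backup.

If the yield covers your needs, start imaging. There is no reason to section testes for this project. In your methods, state that homozygous males were fertile and were used to produce the experimental larvae.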